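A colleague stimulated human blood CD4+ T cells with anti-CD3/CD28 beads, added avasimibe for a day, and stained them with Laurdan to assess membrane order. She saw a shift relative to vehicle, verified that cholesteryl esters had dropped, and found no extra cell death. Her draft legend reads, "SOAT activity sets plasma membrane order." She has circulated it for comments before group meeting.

Data like these come from membranes in which two pathways may have changed together. Besides blocking SOAT, avasimibe reduces glucosylceramide synthase (GCS) activity in activated CD4+ cells, pushing ceramide up and hexosylceramide down roughly as far as D-PDMP does. Neither of her checks would reveal that. The evidence is thin and does not cover membrane order, so she needs to test it directly.

The most useful addition is to stain four parallel cultures, treated with vehicle, avasimibe, pactimibe or eliglustat. Pactimibe should remove a similar share of esters without toxicity. If it alone mimics avasimibe and leaves sphingolipids intact, her legend gains support. If only the selective GCS inhibitor eliglustat does, GCS is likelier. Both may matter if both work. D-PDMP cannot replace eliglustat, since it can itself disturb ceramide and lysosomal cholesterol through other routes.

She should also divide plasma membrane hexosylceramide by ceramide, cancelling differences in recovery, and normalise to each donor's vehicle value. A consistent fall suggests reduced GCS activity. Meanwhile, the legend should describe an avasimibe effect and name GCS as an alternative explanation.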